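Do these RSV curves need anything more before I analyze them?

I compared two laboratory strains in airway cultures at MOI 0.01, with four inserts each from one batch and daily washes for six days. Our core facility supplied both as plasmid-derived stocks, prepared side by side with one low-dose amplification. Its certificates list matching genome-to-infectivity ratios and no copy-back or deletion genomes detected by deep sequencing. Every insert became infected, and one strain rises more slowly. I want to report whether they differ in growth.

You can analyze them as they are.

A single dose becomes misleading when the stocks carry unequal loads of defective interfering particles, as can happen when a passaged isolate is set against a plasmid-rescued virus. Titration misses these particles, but they compete with intact virus and can induce interferon, even at 0.01. In that situation you would compare at 0.001, 0.01 and 0.1, make the lowest dose primary, and distrust a deficit found only above it.

Your stocks share a history and have been checked directly. Their genome-to-infectivity ratios match, and sequencing found no defective genomes. Those are the checks you would order if a dose series had raised suspicion, so there is no reason to spend more inserts on that question.

Proceed in the usual way.

1. Convert titers to log10 values. Mark readings below the detection limit and treat them as censored, since they are not true zeros.
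2. Plot every insert's curve along with the strain means, so readers can see whether one insert drives the gap.
3. Fit a mixed model with strain, day as a categorical factor, and their interaction. Include a random intercept for insert, because successive washes from one insert are related.
4. Test the strain terms together, then estimate the daily differences with confidence intervals, adjusting for multiple comparisons. Raise 10 to the power of each difference to express it as a fold change.
5. Base any statement about growth speed on the rising part of the curves. Strains that spread at different rates can still reach the same plateau.
6. In the methods, give the MOI, cell count, number of inserts, stock histories and certificate results.

If the estimates support the gap you see, report that one strain grows more slowly in these cultures at MOI 0.01. As with any airway experiment, extending that conclusion to other donors requires cultures from other donors.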